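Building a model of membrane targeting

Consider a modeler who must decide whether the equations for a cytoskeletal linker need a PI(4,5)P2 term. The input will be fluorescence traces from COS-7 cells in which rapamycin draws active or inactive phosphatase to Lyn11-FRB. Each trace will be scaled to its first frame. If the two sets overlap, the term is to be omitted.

Overlapping traces can conceal a shared loss. Lyn11-FRB itself reduces membrane localization of at least one peripheral protein. Both groups contain it, and scaling discards the starting level.

Obtain drug-free images of the linker with and without the anchor, at equal expression, total DNA and time after transfection. Compare the unscaled score 100 × membrane/(membrane + cytosol), using mean intensities. If the anchor lowers it, overlap settles nothing. In that case, retain the term pending an anchor-free test comparing 14 hours of constitutively active 5-phosphatase IV with inactive enzyme and linker alone.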